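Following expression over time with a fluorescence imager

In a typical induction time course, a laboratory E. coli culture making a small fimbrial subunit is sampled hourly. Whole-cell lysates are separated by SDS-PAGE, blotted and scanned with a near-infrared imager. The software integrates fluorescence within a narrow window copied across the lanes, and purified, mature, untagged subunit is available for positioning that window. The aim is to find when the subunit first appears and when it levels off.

Position the window on purified subunit that has been mixed into lysate. The other contents of a cell can slow a small protein during electrophoresis, whatever instrument later reads the blot. A window drawn around the pure standard may therefore lie below the genuine band, clipping its signal and making expression seem late or weak.

Grow a strain lacking the subunit under matching conditions. Add standard to part of its lysate before the sample buffer, aiming for a signal typical of the series. On the very first gel, load standard alone, this mixture, the time points and the untouched negative lysate. Keep cell equivalents constant, since equal culture volumes deliver more lysate as the culture grows. Assign a band to the subunit when it matches the mixture and has no counterpart in the negative lane.

The gap between the two standard lanes measures the shift, and repeat gels show how wide the window must be. The effect is known from CfaB in one laboratory, so another system may show no gap. Spiking will not correct an offset caused by a tagged standard.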